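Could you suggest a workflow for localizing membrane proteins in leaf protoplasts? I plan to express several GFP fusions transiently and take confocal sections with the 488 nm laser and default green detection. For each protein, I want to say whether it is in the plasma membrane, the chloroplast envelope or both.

Chloroplasts can emit their own green rim at default GFP settings, as established in Nicotiana benthamiana protoplasts. Neither a ring shape nor chlorophyll's red emission therefore proves that you are seeing GFP. Whatever your species, examine doubtful rims by fluorescence lifetime imaging, using a clearly labeled plasma membrane as your GFP reference. Without that equipment, image many expressing and identically treated GFP-free cells from two preparations at fixed settings. Assign the envelope only when the rim has GFP's lifetime or clearly outshines those controls, and markers place it on that membrane. Otherwise, list only the certain location.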